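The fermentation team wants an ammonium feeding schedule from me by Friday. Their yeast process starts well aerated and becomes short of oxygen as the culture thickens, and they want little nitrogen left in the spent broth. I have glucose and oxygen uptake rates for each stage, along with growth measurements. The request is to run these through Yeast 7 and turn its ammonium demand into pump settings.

Nitrogen demand follows biomass formation, so any excess growth in my model becomes excess ammonium in their tank. The late stages worry me most. At high glucose-to-oxygen ratios, Yeast 7 can grow too fast by cycling material through r_1117, a mitochondrial aspartate transport step without known experimental backing. Entering both measured uptakes won't prevent that.

So I will constrain the two uptakes and also bound r_1117 at (0, 0) from the first stage to the last. To check the effect, I will maximize growth with and without the restriction and chart the departures from measured growth against the ratio. Mainly the late predictions should drop.

If they alone stay high, I will be tempted to increase ATP maintenance, but that could bury a second bad reaction. Instead I will lock the worst stage at optimal growth, minimize total absolute flux and follow any loop running far faster than glucose enters. Steps that lack support in their proteins' documented functions get blocked individually, with all stages rerun. Maintenance tuning can follow, and I will calculate pump settings once the growth residuals look sound.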